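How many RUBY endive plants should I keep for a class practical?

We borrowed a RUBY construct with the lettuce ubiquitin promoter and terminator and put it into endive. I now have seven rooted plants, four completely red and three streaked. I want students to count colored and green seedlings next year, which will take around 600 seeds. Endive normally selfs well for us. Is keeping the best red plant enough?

I would not rely on it. In lettuce, that cassette can give completely red plants that grow strongly and make yellow pollen, yet set only about 0–50 selfed seeds. Male sterility is the likely reason, as they can still be fertilized by wild type. The evidence is slim and may not carry over to endive. Strong RUBY expression impairs growth in some species but seems harmless in most, so measure survival and seed set yourself while taking precautions.

The main precaution is to have ordinary endive flowering at the same time, which means several staggered sowings. Dab its pollen on the red plants' stigmas from the first flower on, tie a thread around those heads, and let others self. Lettuce is ready about two weeks later, but go by ripeness for endive. Full crossed heads beside empty selfed ones point to a pollen problem.

Keep all seven plants, since you want at least double the lines you will use. Streaked lettuce usually sets seed and can produce solid red progeny. Count filled seeds before timetabling the class, allowing for only tens per line even after crossing.

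Then check each family. For k unlinked insertions, the colored proportion is 1 − (1/2)^k after a cross and 1 − (1/4)^k after selfing. Some 40–50 crossed seedlings will tell one insertion from two. Treat pinks as carriers, tally streaked seedlings apart as likely silencing, and genotype greens if they are overrepresented.

For a permanent stock, establish homozygosity by scoring each candidate's progeny. A harmless single insertion leaves a (2/3)^n chance of no homozygote among n red selfed offspring. You may have to settle for hemizygotes.

For hundreds of seeds every year, I would also try the gentler Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator. In lettuce it gives pink, mostly fertile plants, whereas 35S is prone to silencing.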